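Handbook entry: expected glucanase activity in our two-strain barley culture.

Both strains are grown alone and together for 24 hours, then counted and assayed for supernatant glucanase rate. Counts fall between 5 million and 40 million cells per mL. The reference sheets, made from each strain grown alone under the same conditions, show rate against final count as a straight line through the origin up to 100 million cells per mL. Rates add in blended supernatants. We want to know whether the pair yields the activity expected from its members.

1. Compare your counts with the reference sheets. Scaling by cell number invents interactions when activity levels off with density, but both strains remain proportional throughout our range, so ordinary scaling is right.
2. Divide each monoculture rate by its count, because output per cell is constant here.
3. Multiply each result by that strain's coculture count and sum the products, since the rates add.
4. Compare this total with the measured rate, allowing for counting and assay errors. Growth is already accounted for, so a clear gap suggests altered secretion.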